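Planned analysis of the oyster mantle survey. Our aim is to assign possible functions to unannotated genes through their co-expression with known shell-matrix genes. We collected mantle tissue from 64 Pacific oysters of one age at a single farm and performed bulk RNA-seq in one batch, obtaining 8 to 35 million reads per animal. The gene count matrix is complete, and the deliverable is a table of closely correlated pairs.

Pairs will be scored only after normalized expression has been checked against library size, gene by gene. Counts often scale disproportionately, so global normalization can leave trends that generate or cancel correlations. A single batch and tidy principal components do not rule this out.

We will compute each gene's Spearman correlation with log library size, expecting about 95% within ±0.25 (2/√64) if there is no dependence. If substantially fewer are, we will regress every gene on log library size and correlate the residuals, noting that this also removes any biology tied to library size. Otherwise, the scaled values will stand.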